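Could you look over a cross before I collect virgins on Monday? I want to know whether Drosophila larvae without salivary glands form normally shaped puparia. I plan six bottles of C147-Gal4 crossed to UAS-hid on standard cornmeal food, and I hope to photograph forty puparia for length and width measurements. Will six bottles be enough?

Change the driver before adding bottles. Expect no surviving larvae from C147 with hid, probably because vital tissues are killed too. AB1, T155 and 34B share that problem.

Cross your hid stock to GawB-derived hsp70-Gal4 and omit the heat shock. This line expresses in larval glands without induction. Maintain 25°C throughout, and stay under 30°C even while sorting, or hid may turn on everywhere. Give the larvae fresh yeast paste, kept moist, because glandless animals can pupariate on soft food. Include UAS-nuclear-GFP to verify gland loss against controls lacking hid.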